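Potassium leakage assays are meant to reveal whether an antibacterial protein needs a particular sugar on E. coli. I read that mutants unable to attach the sugar stop responding, whereas mutants with its supply disrupted respond almost normally. Possibly the few receptors left suffice for a small dose.

My other reading concerned a high-copy plasmid in bacteria lacking the polymerase it was designed for. It can still make more of a protein than the cell naturally does, perhaps using the host's polymerase. Both warn me that removing one requirement may leave plenty of function.

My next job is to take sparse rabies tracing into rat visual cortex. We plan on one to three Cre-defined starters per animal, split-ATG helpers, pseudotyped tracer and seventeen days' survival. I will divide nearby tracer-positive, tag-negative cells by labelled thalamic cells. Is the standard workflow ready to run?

I too would be withholding one requirement and assuming silence, although a sensitive process needs very little. Missing Cre is my missing polymerase, and tracer entry is my potassium leak. In hippocampal tracing, even these reagents yield untagged local cells without Cre, probably through traces of TVA receptor. They can rival a starter's inputs while distant regions stay clear. For rat cortex this is only a suspicion, but it would exaggerate my local share.

I cannot simply swap to a cleaner negative, as the microbiologist does, because omitting the helper would remove the very leak I need to measure. So I will first add several no-Cre rats with the same helpers, tracer, doses, coordinates, sampling and seventeen-day wait. Their thalamus should be empty, which I must confirm. I will then subtract their mean from local counts only, and keep a conclusion only if it also withstands subtracting the highest control count.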